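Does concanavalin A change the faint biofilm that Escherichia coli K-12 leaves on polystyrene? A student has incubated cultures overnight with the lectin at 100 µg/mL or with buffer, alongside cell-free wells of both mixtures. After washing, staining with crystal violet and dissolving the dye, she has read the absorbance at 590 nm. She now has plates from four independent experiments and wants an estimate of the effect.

Use cell-free medium with buffer as the blank for both cultures, and present the lectin-only wells as a separate interference control. The reason follows from what each well contains.

Cell-free buffer wells give a baseline, Sb. Lectin adds staining I, so Sp = Sb + I. Buffer cultures add biofilm B, so Cb = Sb + B. Treated cultures contain the real effect E and some fraction f of the interference:

Cp = Sb + B + E + fI.

Hence D = Cp − Cb = E + fI. Giving each culture its own blank instead yields E − (1 − f)I, which equals E only if f is one or I is zero. Because protein background can be much weaker among bacteria, an inactive lectin can then look inhibitory.

How often this happens is unknown, so plot all four raw groups. Sp clearly above Cp disproves additivity, although the reverse proves nothing.

Check that Cb clearly exceeds Sb, then test D across experiments. For f between zero and one, E lies between D − I and D, sampling error aside. Extra dye cannot explain a clearly negative D. A D near zero means no detectable staining change, while a positive D below I needs microscopy.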